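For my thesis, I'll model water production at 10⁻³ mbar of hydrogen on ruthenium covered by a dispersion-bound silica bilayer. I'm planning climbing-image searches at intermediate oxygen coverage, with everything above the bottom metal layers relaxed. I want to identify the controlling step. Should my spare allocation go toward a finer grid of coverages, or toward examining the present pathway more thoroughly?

Every point on that grid would share one untested premise, that an unbonded sheet rearranges itself around each intermediate. An extended sheet may be held elsewhere, and repeating calculations under the same premise can't expose the resulting bias.

If your silica really stays put, OH + H could be about 0.7 eV harder than you calculate, probably from poorer alignment with a ring, while water would leave much faster. You could wrongly conclude that escape controls production.

Stay with the present pathway and compute a second version. Lock each film atom's x and y at the starting registry, leaving z free so that the film can still lift. Include hydrogen entry and water escape in both versions, and solve their kinetics independently. Scale each step's forward and reverse constants together, and name a controlling step only if both models pick it out.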